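A hasty reader, finding the protein RPS10 at the top of a sucrose gradient, might decide that it was never on the ribosome. Yet the EDTA added to split ribosomes removes magnesium, loosening their RNA and releasing some genuine components. In general, preparing and separating an assembly can undo its frailer attachments, which then seem never to have existed.

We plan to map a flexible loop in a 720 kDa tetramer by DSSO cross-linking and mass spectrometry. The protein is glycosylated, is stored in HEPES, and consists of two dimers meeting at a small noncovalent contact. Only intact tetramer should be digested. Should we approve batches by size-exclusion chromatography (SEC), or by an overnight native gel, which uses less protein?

Here too, a slight attachment must outlast both chemistry and separation, and may fail before it is seen.

| Ribosome | Tetramer |
|---|---|
| Releasable protein | Weakly joined dimers |
| EDTA | Lysine modification, probably |
| Gradient | Long electrophoresis |
| Apparent nonbinder | Apparently ruined batch |

The gel may therefore overstate dissociation and cost you good material. The match is imperfect, since EDTA really releases protein in the tube, whereas a DSSO-treated tetramer can remain whole in solution and split only during electrophoresis. Changing the separation can therefore help.

Choose SEC. Run quenched and untreated protein at similar concentrations in physiological buffer, on a resin resolving 360, 720 and 1,440 kDa. If the treated peak matches the untreated tetramer, collect and digest it, whatever a gel shows. If extra peaks appear, keep the well-resolved tetramer fractions. Don't reject the batch for having few links between dimers, because a small contact may offer no lysines to bridge.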